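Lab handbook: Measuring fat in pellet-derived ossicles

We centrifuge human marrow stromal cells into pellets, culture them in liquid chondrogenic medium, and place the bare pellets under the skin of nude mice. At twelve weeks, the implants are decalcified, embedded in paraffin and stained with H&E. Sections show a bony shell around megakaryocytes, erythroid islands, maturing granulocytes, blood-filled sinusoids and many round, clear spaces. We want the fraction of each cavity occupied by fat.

These pellets go into the mouse without a carrier. When cells are implanted in Matrigel, leftover gel can resemble adipocytes even at eight weeks, so the holes need perilipin and lipid staining before they are named. Bare pellets leave no gel behind, and ordinary H&E measurement is appropriate.

1. Take sections at evenly spaced depths, because fat is unevenly distributed and a single section can mislead.
2. Code the slides, so that expectations cannot influence tracing.
3. Outline the cavities, excluding bone and cartilage, so that shell thickness does not affect the denominator. The blood precursors and sinusoids already distinguish this tissue from a simple inflammatory infiltrate.
4. Trace smooth, round, thin-rimmed spaces as adipocytes. Leave out tears and endothelium-lined vessels, which would inflate the total.
5. Divide summed adipocyte area by summed cavity area and multiply by 100. Record one value per ossicle, because its sections are not independent replicates.

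Report the result as percent adipocyte area in marrow-like tissue. Attributing that fat to the human cells would also require a donor marker.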